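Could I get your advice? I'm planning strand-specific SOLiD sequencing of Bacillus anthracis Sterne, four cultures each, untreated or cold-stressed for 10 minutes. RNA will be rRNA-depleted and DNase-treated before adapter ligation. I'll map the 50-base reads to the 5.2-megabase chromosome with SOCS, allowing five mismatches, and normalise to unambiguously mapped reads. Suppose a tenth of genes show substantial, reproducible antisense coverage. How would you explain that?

Five mismatches in 50 bases sounds loose, so could misplaced reads create that antisense? A 5.2-megabase chromosome offers only about ten million positions across both strands, and the chance of an unrelated read matching that well is vanishingly small. Repeats could misplace reads, but counting only unambiguous ones largely handles that. Ligating adapters to the RNA fixes its orientation before reverse transcription, and DNase deals with genomic DNA.

I'd therefore read this as real antisense transcription, and a tenth of genes is quite plausible for a bacterium. The likely sources are readthrough from convergent neighbours, overlapping untranslated regions and promoters on the opposite strand, including both incidental transcripts and some regulatory RNAs.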